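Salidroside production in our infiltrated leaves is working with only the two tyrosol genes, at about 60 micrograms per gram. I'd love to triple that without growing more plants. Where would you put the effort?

I'd put the effort into adding a dedicated glucosyltransferase. With only the tyrosol genes, you're relying on the leaf's own enzymes for the last step, and they may leave tyrosol unused or glucosylate the wrong hydroxyl. Rhodiola rosea UGT33 is my first choice because it makes salidroside efficiently and works in N. benthamiana. Co-infiltrate each strain at an OD600 of about 0.2 to 0.3, with p19 if you aren't already using it.

While you get the construct, check your existing extracts for free tyrosol and icariside D2, the phenolic glucoside with the same mass as salidroside. Plenty of either supports adding the transferase. Run standards of both glucosides and confirm that they separate, so you know your 60 micrograms is all salidroside. If tyrosol and icariside D2 are both scarce, infiltrate 1 to 2 mM tyrosine or tyrosol into separate expressing patches on day three, alongside a buffer control, and harvest two days later.

A boost from tyrosine points to precursor supply, so add a feedback-insensitive DAHP synthase or TyrA. A boost from tyrosol alone points to your two existing steps, so move those genes into a stronger vector such as pEAQ-HT.

Compare combinations on opposite halves of the same leaves across four to six plants, sampling on days five, seven and nine, since a later harvest may add yield for free. Tripling is plausible, though it may take both the transferase and extra precursor.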